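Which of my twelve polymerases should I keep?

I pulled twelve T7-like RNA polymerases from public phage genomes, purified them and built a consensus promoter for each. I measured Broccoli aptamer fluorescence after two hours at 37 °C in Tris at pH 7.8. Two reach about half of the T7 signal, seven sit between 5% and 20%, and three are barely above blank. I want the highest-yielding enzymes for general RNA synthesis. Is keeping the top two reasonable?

Best answer: Rerun all twelve at pH 6.5 before you cut any. Being related to T7 does not guarantee sharing its buffer preference. Some of these enzymes climb steeply just below neutrality, gaining around two- to sixfold, so one from your middle group could overtake both leaders. Stopping at 7.0 can hide most of that rise, and jumping to 6.0 can overshoot it.

Set up paired reactions, T7 included, with 40 mM MES at 6.5 and HEPES at 7.5. Tris is a poor buffer at the lower value. Measure pH at 37 °C once NTPs and magnesium are in. Give anything faint but active a half-unit series from 6 to 9 before abandoning it.

Broccoli itself responds to pH, so read aliquots diluted into a single neutral dye buffer. Subtract blanks, then divide each enzyme's highest value by T7's highest. Confirm your finalists at the length you need, multiplying purified RNA mass by the full-length fraction on a denaturing gel.

Nobody knows yet how widespread this preference is, but one plate will test your panel.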